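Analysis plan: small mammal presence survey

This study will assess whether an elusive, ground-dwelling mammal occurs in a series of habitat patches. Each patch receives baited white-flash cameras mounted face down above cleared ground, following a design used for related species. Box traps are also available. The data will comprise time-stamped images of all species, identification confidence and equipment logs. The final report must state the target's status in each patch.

Judge every blank patch against the target's own detection rate with this setup at occupied sites. Neither pictures of other animals nor success with relatives shows that the target approaches the cameras. For Julia Creek dunnarts, expect roughly a tenth of the nightly box-trap rate, even when smaller mammals appear readily. That figure has a narrow basis, results from other groups are mixed, and cameras are better for many species, so the first step is an essential check.

1. We will obtain detection data for the target from known occupied sites. If none exist, we will alternate cameras and box traps on the same occupied grids, withdrawing camera bait during trapping. Infrared or drift-fence data will not be substituted.

2. For each method, p will be independent detections divided by working trap-nights. A new camera event will require a ten-minute gap.

3. For a patch with n trap-nights, the chance of at least one detection will be P = 1 − (1 − p)^n. The effort required for probability C is ln(1 − C)/ln(1 − p), and we set C at 0.95.

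4. We will repeat these calculations at the 95% Poisson limits of the detection count, and again with ambiguous images included. Because the formula assumes constant, independent detection, recaptures, patchiness and lower density make it optimistic. Effort will therefore be spread across locations and sessions.

5. We will tally traps filled and cameras triggered by other animals, since saturation may change which method performs better.

6. Every non-detection will be reported with P and its range. Patches below our threshold will be classed as inconclusive, with no inference of absence or scarcity, however many other species were recorded. For these we will recommend the better method and the effort it requires.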